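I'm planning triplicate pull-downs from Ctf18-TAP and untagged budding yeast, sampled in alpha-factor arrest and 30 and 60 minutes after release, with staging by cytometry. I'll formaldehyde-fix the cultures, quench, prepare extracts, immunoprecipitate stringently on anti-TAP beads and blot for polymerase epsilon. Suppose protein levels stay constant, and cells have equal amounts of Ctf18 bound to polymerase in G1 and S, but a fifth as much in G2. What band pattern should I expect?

Expect polymerase epsilon bands of similar strength in the alpha-factor and 30-minute Ctf18-TAP pull-downs, and a band roughly a fifth as strong at 60 minutes, provided cytometry places those samples in G1, S and G2. The untagged lanes should be blank or nearly so. Polymerase in the inputs, and recovered Ctf18-TAP, should be even across the time course.

With protein levels and bait recovery constant, the polymerase signal follows the amount crosslinked to Ctf18 at fixation. Crosslinking captures only a fraction of the complexes, so the bands may be faint relative to input, but their ratios should be about 1:1:0.2.

Could the two complexes find each other after lysis and fill in the G2 lane? That would require new, uncrosslinked associations to form in diluted extract and survive the washes in amounts rivalling the crosslinked material. Quenching stops further crosslinking before lysis, and stringent immunoprecipitation selects for partners already covalently joined, so this is unlikely to hide a fivefold drop.

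Your cytometry will tell you how closely to expect that ratio. If a quarter of the 60-minute cells are still in S phase, for example, the band will be about 40% of the earlier ones. Reverse the crosslinks before electrophoresis so that the polymerase subunit runs at its normal size, use exposures in the linear range, and normalise to recovered Ctf18-TAP in each replicate.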